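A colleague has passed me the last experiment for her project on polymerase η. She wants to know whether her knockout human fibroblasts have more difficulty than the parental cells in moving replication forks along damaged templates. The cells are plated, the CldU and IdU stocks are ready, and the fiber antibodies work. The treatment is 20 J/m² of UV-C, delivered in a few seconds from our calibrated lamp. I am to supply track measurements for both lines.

Before fixing the timing, I should ask whether the lesions will exist when the second label goes in. With a compound that needs activation, such as illudin S, the effect builds for hours after washout. There I would leave about three drug-free hours before IdU and accept disconnected tracks, because an early pulse can make a mutant seem healthy.

Here the agent is ultraviolet light. DNA absorbs it directly, and the photoproducts are present by the time the lamp is off. There is no activation to wait for, so ordinary consecutive pulses are right. A gap would only cost me the ability to compare each fork with itself.

1. I will label both lines with 25 µM CldU for 30 minutes.
2. I will rinse with warm PBS, draw off the liquid and irradiate at 20 J/m² with the lids removed. Mock dishes of each line will get identical handling without exposure.
3. I will immediately add warm medium containing 250 µM IdU and incubate for 30 minutes.
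4. I will stop with cold PBS, collect the cells, and spread, fix, denature and stain the DNA.
5. On coded slides, I will select well-separated fibers in which a CldU segment runs directly into an IdU segment. These represent forks that were active on both sides of the exposure.
6. I will divide IdU length by CldU length for each fiber and compare the ratio distributions across conditions, repeating the experiment on independent days.

The mock ratios should center near one, since the pulses last equally long. If they do not, I will check labeling and handling before interpreting anything. If irradiation lowers the ratio further in the knockout than in the parent, each judged against its own mock, that supports a role for polymerase η in keeping forks moving past these lesions. I can go ahead with the plates she has prepared.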